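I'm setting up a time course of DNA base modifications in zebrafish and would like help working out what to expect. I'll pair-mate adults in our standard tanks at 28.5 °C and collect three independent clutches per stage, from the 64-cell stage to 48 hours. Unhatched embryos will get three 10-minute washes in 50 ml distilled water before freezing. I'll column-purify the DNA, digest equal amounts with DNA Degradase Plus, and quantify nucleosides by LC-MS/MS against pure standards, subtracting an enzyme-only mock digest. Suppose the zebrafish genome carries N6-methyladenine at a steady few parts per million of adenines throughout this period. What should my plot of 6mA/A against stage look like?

LC-MS/MS measures every nucleoside in the digest, whichever organism supplied it. Eggs laid in ordinary tanks acquire bacteria on their chorions, and water washes will not remove all the adherent cells. Many bacteria methylate roughly 1% of their adenines, or 10,000 ppm, so just 0.1% bacterial DNA could add about 10 ppm. Your mock digest corrects for the enzyme preparation, but misses anything arriving with the embryos.

The contaminating fraction also changes with stage. A 64-cell embryo contains only a few hundred picograms of nuclear DNA, while a thousand bacteria contribute roughly 5 picograms. Even allowing for maternal mitochondrial DNA, that could give around 100 ppm. Embryonic DNA then increases by hundreds to thousands of times, diluting the bacterial contribution, and hatching removes the chorion altogether. Digesting equal amounts of DNA does not correct this.

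Your plot will therefore probably start high and fall steeply, approaching the true few ppm at later stages. It will resemble developmental demethylation even though the genomic level is constant. The starting height will depend on bacterial load, and all three clutches could share the trend.

To recover the flat line, briefly bleach and dechorionate the embryos, then rinse them in sterile medium. Measure bacterial DNA in each extract by 16S qPCR against a zebrafish nuclear gene, and run the removed chorions separately to see how much signal they carry.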